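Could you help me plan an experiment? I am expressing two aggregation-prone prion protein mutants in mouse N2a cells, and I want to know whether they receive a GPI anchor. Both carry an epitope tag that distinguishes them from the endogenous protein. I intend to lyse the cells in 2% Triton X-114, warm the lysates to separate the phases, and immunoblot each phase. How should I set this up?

Denature the lysate and wash out the denaturant, then test for cleavage by phosphatidylinositol-specific phospholipase C (PIPLC). In N2a cells, some mutants of this kind stay partly aqueous despite carrying anchors, so partitioning alone could mislead you.

Mix 120 µL of lysate with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 buffer. Do not add enzyme yet, because PIPLC has no visible effect in this mixture, which still contains about 0.5 M guanidine.

Separate at 37°C and discard the aqueous phase. Dilute the roughly 50 µL detergent phase with 550 µL of 0.1% buffer and clear it on ice. Incubate matched portions with and without 8 U PIPLC for 2.5 hours at room temperature, separate again, and blot for both the tag and endogenous prion protein.

Call a mutant anchored when PIPLC depletes its detergent band, with a slightly slower aqueous band as support.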